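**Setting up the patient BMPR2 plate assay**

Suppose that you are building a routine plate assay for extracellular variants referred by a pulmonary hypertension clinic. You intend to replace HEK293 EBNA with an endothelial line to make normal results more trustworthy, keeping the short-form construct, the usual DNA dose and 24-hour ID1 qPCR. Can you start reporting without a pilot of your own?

No. N126S passes EBNA qPCR yet fails endothelial reporter assays, and the protocol you are keeping could be what conceals it.

1. Pilot N126S beside wild type, empty vector and G83E, because severe mutants alone cannot expose this gap.
2. Run BRE-luciferase in both lines at three DNA doses, with equal timing and serum, to distinguish cell effects from assay effects.
3. If lower doses or matched conditions catch N126S in EBNA, build the assay on those conditions. If only EBNA passes it at every dose, use the endothelial reporter for patient variants.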